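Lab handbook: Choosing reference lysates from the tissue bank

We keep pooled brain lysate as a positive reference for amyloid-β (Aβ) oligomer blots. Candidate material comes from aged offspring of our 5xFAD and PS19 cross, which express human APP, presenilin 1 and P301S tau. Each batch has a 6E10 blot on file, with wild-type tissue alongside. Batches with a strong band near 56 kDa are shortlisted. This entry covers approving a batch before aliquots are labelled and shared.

Approve a batch only after blotting it beside lysate from a mouse expressing human tau without human APP. Such tissue can give a 6E10 band near 55 kDa, possibly by tau cross-reaction. This rests on limited, unconfirmed evidence, so test our own material.

1. Use a PS19-only littermate, matching age, region and extraction. This lane matters most, because wild-type lacks every transgene and cannot show which causes the band.
2. Include 5xFAD-only, wild-type and synthetic Aβ lanes to see whether the band follows APP and whether detection works.
3. Probe a duplicate, including the tau-only lane, with secondary alone, because IgG heavy chain runs near 50 kDa.
4. Probe another for total human tau to compare positions and amounts. A blank control is reassuring only if it holds at least as much tau as the batch.
5. If the tau-only lane shows the band, withhold approval, since that signal cannot be human Aβ. Do not subtract it, because tau levels may differ.
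6. Investigate the band by comparing tau immunodepletion with mock depletion and testing Aβ40 or Aβ42 end-specific antibodies.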